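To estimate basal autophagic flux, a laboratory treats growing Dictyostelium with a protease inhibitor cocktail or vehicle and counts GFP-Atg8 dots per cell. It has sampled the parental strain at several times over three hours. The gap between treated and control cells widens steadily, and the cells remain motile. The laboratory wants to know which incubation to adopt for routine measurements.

Every count here comes from cells capable of autophagy. Their drug-minus-vehicle difference is Δ(t) = A(t) + N(t), where A represents retained autophagic structures and N represents other drug effects on puncta. Either can rise steadily, so this curve cannot separate them.

In a matched autophagy-null strain with the same reporter, A = 0, so its Δ estimates N. Therefore, run both strains through the time course. Incubate long enough for lysosomal impairment and reproducibly positive parental Δ, but stop before the null's Δ leaves zero, even if inhibition remains partial.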